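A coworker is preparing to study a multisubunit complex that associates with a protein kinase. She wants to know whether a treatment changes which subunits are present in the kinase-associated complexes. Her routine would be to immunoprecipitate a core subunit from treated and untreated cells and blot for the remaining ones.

Make the kinase the bait, using an antibody against the total protein. Blot for the kinase and two subunits, A and B. A changed A/B ratio with steady B/kinase indicates altered composition, whereas both subunits falling indicates reduced binding.

Her routine can miss such changes. After CBAP knockout in Jurkat cells, Akt pulldowns gain TSC1 while subunit pulldowns stay the same. That advantage is unproven for other kinases, so she should check recovery against IgG and run her subunit pulldown alongside, but begin with the kinase.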